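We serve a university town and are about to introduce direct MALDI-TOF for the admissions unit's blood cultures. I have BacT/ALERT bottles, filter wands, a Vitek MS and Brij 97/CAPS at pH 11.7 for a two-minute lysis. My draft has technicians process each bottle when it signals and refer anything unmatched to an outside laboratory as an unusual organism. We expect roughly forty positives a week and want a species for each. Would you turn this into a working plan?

Replace automatic referral with your own plates, started alongside the direct run. Your preparation identifies most species, but leaves *Cutibacterium acnes* unnamed despite formic acid. It frequently fails on *Neisseria meningitidis* in seeded bottles too, which matters with your student population. Your instrument recognises colonies of both, so an unmatched spot need not mean an unusual organism.

Have technicians streak untreated broth from every positive, with anaerobic plates included and suspected meningococci confined to a biosafety cabinet. They should release direct matches, phone Gram stains as usual and list the remaining bottles as unresolved. Colony readings with your existing database will clear most of that list after 18–48 hours, though *C. acnes* may need extra days.

Experience with these two species varies from lab to lab, so grow each in a few seeded bottles with blood and try both routes. You should expect direct misses and correct colony names. Where you see that pattern, make colonies the standard for that species. Send an isolate away for identification only when its colonies also fail to match.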